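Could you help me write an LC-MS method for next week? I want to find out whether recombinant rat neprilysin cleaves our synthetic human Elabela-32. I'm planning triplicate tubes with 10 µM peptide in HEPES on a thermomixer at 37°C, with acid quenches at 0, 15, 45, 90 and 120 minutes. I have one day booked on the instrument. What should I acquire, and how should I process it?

Spend your first injections on full scans, m/z 300–1200, of the 0 and 120 minute reactions. Elabela-32 oxidizes under these conditions, sometimes approaching half the material by two hours, without being detectably cut. Acquiring only its original ions would make it look like a substrate.

Search for fragments and for intact peptide carrying extra oxygen, at 16 Da apiece. For a 6+ ion, one oxygen means a shift of about 2.7. A cut within the disulfide loop adds 18 Da, a shift of 3.0, so reduce a portion if you can't distinguish them.

Next, run all fifteen samples with windows for the unmodified peptide, its oxidized forms and an internal standard added at the quench. Total the full-length areas, divide by the standard, and express each result relative to that tube's zero point. That is your uncleaved fraction, assuming comparable signals per mole. Should it drift with oxidation while fragments stay absent, try calibrating against an oxidized standard first.

Call the peptide cleaved only if the total drops and fragments rise.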